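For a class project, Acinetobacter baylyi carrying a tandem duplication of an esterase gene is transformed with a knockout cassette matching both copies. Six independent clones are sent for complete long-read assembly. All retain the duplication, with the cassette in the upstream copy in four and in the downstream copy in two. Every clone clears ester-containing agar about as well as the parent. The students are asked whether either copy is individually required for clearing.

**1. What would a rushed answer get wrong?**

It might dismiss the result on the grounds that the important copy was never hit. That danger is real when insertions are unmapped or all fall in one copy, because identical repeats can yield knockouts at very unequal rates. Here, the assemblies show independent knockouts of each copy with the duplication preserved, so neither copy has gone untested.

**2. How should the students analyze their plates?**

They should compare the mutants directly. They can spot equal cell numbers of each clone and the parent on replicate plates, measure halo width beyond the colony edge at a fixed time, and report each mutant class's difference from the parent with its uncertainty. Further screening and promoter reporters are unnecessary for this question.

**3. What follows if the halos remain alike?**

Neither copy is individually required, at the resolution of the plate assay. Either the copies cover for each other or another enzyme does the clearing. Removing both would help distinguish those explanations.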